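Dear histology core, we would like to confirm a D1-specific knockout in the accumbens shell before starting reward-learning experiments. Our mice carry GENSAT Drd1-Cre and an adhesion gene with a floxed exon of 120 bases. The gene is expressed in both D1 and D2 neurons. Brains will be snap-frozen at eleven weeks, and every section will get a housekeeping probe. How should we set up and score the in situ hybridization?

Degraded RNA is the usual fear when a signal goes missing, but your housekeeping probe will reveal that.

We would look harder at "D1-specific", which takes a genetic label as proof of which cells are affected. Labels are often shared by populations or stages missed in the original characterization. The midbrain reporter Pitx3-eGFP, for example, is used to sort dopamine neurons but also brings along neurons without dopamine machinery.

In your mice, the unintended population would be D2 neurons. This driver can remove a floxed gene's mRNA from most of them in the shell, possibly because brief early Cre expression leaves a permanent deletion. Your allele may behave differently, but if it doesn't, you could ascribe a learning defect to D1 cells when both types lack the transcript.

Please send Cre-negative littermates and, if available, germline nulls with your conditionals. We will process them together with Drd1 and Drd2 probes. The null matters because a probe for so short an exon may extend into retained ones, and around a fifth of null cells can score positive.

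We will fix thresholds on the controls, score blind, and report (conditional − null) / (Cre-negative − null) for each type. A selective knockout should retain almost nothing in D1 cells and nearly everything in D2 cells.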